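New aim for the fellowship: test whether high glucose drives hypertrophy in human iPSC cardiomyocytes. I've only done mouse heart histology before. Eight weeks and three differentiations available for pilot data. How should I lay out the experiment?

I'd compare normal and high glucose for seven days, with every condition in all three differentiations. Make NPPB and NPPA qPCR the primary endpoint, since these cells can switch on hypertrophic genes without gaining area.

1. Start differentiations a week apart, ideally with an experienced colleague. Treating at day 30 finishes the last around week eight, so analyze as you go. Aim for at least 85% troponin T positivity.
2. Around day 20, replate sparsely enough to outline cells, then adapt them to 5.5 mM glucose for a week. Use supplemented glucose-free RPMI with B27, since standard RPMI already contains 11 mM.
3. Compare 5.5 mM glucose, 25 mM glucose and 5.5 mM plus 19.5 mM mannitol as the osmotic control. Give a fourth group 10 nM endothelin-1 as your positive control, for the final 24 hours for RNA or 48 for imaging. Judge it by transcripts, as area may not move.
4. Use four to six wells per condition, avoiding plate edges. Keep insulin constant, omit serum and feed daily so controls don't exhaust their glucose.
5. Run the qPCR against two stable reference genes. Stain parallel wells with α-actinin, DAPI and wheat germ agglutinin, then measure at least 100 cardiomyocytes per well, blinded. Transcripts show hypertrophic signaling, so claim growth only if area or confocal volume also rises.
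6. Plot each differentiation's effect separately. Your n is three, enough to estimate an effect for the fellowship.

If endothelin works but glucose doesn't, propose longer exposure or added palmitate. Bank spare RNA and medium now for follow-up.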